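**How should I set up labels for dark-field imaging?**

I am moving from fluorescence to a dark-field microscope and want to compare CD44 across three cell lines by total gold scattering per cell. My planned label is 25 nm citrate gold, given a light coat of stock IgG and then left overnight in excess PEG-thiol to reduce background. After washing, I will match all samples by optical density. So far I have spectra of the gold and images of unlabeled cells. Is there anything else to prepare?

**Best answer:** Change how the IgG is attached before you book the microscope. Gold scatters whether or not it carries antibody, and matching optical density only matches particle numbers. A light adsorbed coat can become undetectable after your PEG treatment and washes, although it went on first. The likely cause is competition from thiol. Dim cells could then look CD44-poor simply because the label cannot bind.

A PEG tether ending in sulfur should hold around half of what you add. To install it, incubate 5 kDa orthopyridyl disulfide-PEG-succinimidyl valerate with IgG at 2.5:1 in HEPES-buffered saline, pH 8.6, overnight at 4 °C.

Next day, give the product two hours with bare gold at 4 °C. Try ten IgGs per particle, and titrate to avoid aggregation. Backfill overnight at 4 °C with excess 5 kDa methoxy-PEG-thiol, then spin and wash.

Not every lab sees the adsorbed coat disappear, and brief or dilute thiol treatment may behave differently. Test your conditions by taking untethered IgG through the same procedure, saving supernatants before and after backfilling to trace the protein.

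For each washed batch, divide absorbance at 450 nm in a 1 cm cell by 1.1 × 10⁹ to get particle molarity. Treat 10¹² particles with DTT, heat in SDS for 15 minutes at 95 °C, and spin out the gold. At five tethered IgGs each, that supplies about 1.2 µg for SDS-PAGE. Use a fluorescent stain with both native and PEGylated standards, which migrate differently. Divide protein mass by its molar mass, then by moles of particles, to get the loading. If no band appears, your weakest visible standard sets the ceiling.

Finally, image known CD44-positive cells with your label and with PEG-only gold. Capturing soluble CD44 would not prove that it labels cells well.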